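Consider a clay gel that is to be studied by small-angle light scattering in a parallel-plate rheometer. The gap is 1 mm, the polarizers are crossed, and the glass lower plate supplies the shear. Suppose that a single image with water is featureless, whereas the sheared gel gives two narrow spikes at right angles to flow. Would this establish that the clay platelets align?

The comparison seems to change only the contents of the cell, but it also moves a surface through which the observation is made. Whenever a control and a test differ in two ways, either may be responsible for the result.

The water image certifies one small area of glass. The gel is viewed through a whole ring of it. If another part of that ring produces spikes, even an isotropic gel would be reported as aligned. Glass fixtures and optics can give exactly this pattern between crossed polarizers, possibly because of dust, although whether this instrument does so must be tested.

The proposed result is therefore insufficient. Remove the sample and record images at several lower-plate rotations, preserving beam position, polarizers, exposure and gain. Clean the optics if spikes appear, and mask any that persist before calculating intensity against azimuth. Spikes that occur in no blank, survive cleaning and reloading, and respond reproducibly to shear should be kept. They indicate micron-scale structure, and platelet alignment would still need birefringence or X-ray evidence. Until the rotated blanks exist, report the spikes' origin as undetermined.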